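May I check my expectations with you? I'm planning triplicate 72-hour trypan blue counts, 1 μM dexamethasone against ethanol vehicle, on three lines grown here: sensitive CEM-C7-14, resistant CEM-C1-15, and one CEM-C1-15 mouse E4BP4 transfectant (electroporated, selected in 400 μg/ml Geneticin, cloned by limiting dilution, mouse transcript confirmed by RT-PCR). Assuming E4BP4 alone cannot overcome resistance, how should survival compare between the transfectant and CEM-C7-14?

If E4BP4 can't overcome resistance, the transfectant should behave like its CEM-C1-15 parent and survive far better than CEM-C7-14. Three days in 1 μM dexamethasone is ample to separate those two phenotypes.

Since you grow both lines and have only one clone, I do wonder whether it could descend from a stray C7-14 cell, which would look just like restored sensitivity. What would that take? Cells that strayed in after electroporation would have no resistance gene, so Geneticin would kill them, and a clone founded by one after selection wouldn't express the mouse transcript. They would have to be there beforehand, integrate the construct and then found the very clone you picked. With broadly similar transfection and cloning efficiencies, the chance of that is roughly their share of the starting culture. A small accidental carryover makes it a long shot, and nothing you describe suggests a wholesale mix-up. Your parental C1-15 counts would also show substantial killing if that stock were largely sensitive cells.

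So I'd keep the straightforward prediction. Expressing viable counts as a percentage of each line's own ethanol control, expect C7-14 to fall steeply, to very roughly 10 to 20% or less, with plenty of blue cells and debris. The transfectant should remain mostly dye-excluding, with counts near its vehicle control and similar to those of C1-15.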